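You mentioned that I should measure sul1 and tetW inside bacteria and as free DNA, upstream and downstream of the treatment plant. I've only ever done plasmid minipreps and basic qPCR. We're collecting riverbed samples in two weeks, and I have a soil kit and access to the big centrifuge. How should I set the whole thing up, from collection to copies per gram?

Separate the fractions before using your kit, and practise this week. Collect five surface sediment replicates per site, upstream first. Chill and process within 24 hours, since freezing bursts cells.

Gently shake 1 g in 4 mL of 0.12 M sodium phosphate, pH 8, for 15 minutes. Settle solids at 500×g for 10 minutes, repeat twice with 2 mL, and spin the pooled supernatants at 10,000×g for 30 minutes, all at 4 °C. Kit-extract this cell pellet for intracellular DNA. Filter the supernatant (0.2 µm), concentrate and desalt by centrifugal ultrafiltration, then kit-purify without beating for free DNA. Include blanks, plus unrelated plasmid and whole-cell spikes for recovery.

Beating the solids too can lose more DNA than their attached cells add. Results vary between sediments, so while practising, compare cell-spike recovery and native 16S yield with and without solids, then use the better method throughout.

Run sul1, tetW and 16S in triplicate against linearized plasmid standards, checking inhibition at 1:10. Copies per gram equals copies per microlitre of undiluted eluate, times total elution volume, divided by dry mass (from a subsample dried at 105 °C).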